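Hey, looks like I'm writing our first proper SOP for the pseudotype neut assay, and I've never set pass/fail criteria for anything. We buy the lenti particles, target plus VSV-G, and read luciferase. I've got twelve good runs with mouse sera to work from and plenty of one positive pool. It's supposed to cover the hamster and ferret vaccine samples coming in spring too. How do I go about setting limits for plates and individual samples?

Use your twelve runs to set provisional limits, with plate criteria deciding whether anything is reportable and sample criteria deciding which sera get repeated. Tabulate each run's virus-only signal, cells-only background, replicate CV and positive pool ID50, then check that the limits below would pass those runs and catch any known bad ones.

For plates, reasonable starting points are virus-only signal at least 100 times background, a CV of 30% or less across six to eight virus-only wells, and a negative serum below 50% inhibition. Put the positive pool on every plate. Calculate the mean and SD of its log titers, with a warning at two SD and failure at three. Twelve good runs will tend to underestimate variation, so threefold either side of the geometric mean is a sensible interim alternative if those limits come out very tight.

For samples, require a curve that crosses 50% within the tested range and duplicate titers within about twofold to threefold. Report negatives as below the starting dilution, and dilute further when sera remain above 50% inhibition throughout. For mouse sera, flag VSV-G inhibition above about 30%. If it reaches 50%, I'd require the target titer to be at least fourfold higher than the VSV-G titer. Allow one repeat, then report continuing failures as indeterminate, so nobody retests until something passes.

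The plate limits should carry over to hamsters and ferrets, but serum background may not. Ferret sera can inhibit VSV-G nonspecifically even after heating, so the mouse rule could reject good samples. Ask your supplier for particles bearing RdPro, a modified RD114 envelope that is a better starting control for ferrets, though it needs checking too. Before spring, get ten to twenty naive or prebleed sera per species, plus a few immune ones if available, inactivate at 56°C for 30 minutes, and run them against the target and both controls from 1:20. Choose a control that stays flat for each species, then set its limits. If you only have VSV-G and it's inhibited, judge specificity from paired prebleeds. Set each species' starting dilution where mean target inhibition by naive sera plus three SD stays below 50%.

Freeze the pool in single-use aliquots now, and use it to compare each new particle lot alongside the old one. State whether dilutions are counted before or after adding virus, and schedule a review of the limits after twenty to thirty runs.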